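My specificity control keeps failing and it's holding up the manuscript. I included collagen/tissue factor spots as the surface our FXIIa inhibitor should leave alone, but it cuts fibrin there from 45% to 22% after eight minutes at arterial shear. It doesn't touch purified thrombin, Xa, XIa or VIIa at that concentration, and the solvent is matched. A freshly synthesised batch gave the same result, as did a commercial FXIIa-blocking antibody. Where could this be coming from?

My best bet is that the inhibition is real, because collagen/tissue factor is not a dependable FXII-independent control at arterial shear. FXIIa feeds FXI and FIX activation and can contribute substantially to fibrin growth on immobilised tissue factor, particularly when flow is washing thrombin away. Blocking it can even remove more fibrin there than on collagen alone, which makes little to begin with. This varies between labs, so check it on your coating as below. Two batches, an unrelated antibody and a clean protease panel make an off-target effect unlikely.

Another possible contributor is contact activation before the blood reaches the spot. Tubes, syringes and exposed glass generate FXIIa, which can activate FXI even in citrate, so your vehicle sample may arrive primed. Use a clean venepuncture, discard the first tube, keep waiting times short, block surfaces with BSA and recalcify just before the inlet. If collagen-only or kaolin spots lie upstream, they could also be supplying activated factors, so give the tissue factor spots their own channel.

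I'd first run vehicle, your inhibitor, active-site-inhibited VIIa (1 µM) or a tissue factor blocking antibody, and both together on the present spots. If each reduces fibrin and the pair does more, both pathways contribute. If blocking tissue factor barely changes fibrin, the coating may have lost activity during storage, drying or rinsing. Then titrate fresh, lipidated tissue factor at your present coating concentration and at three, ten and thirty times that, with and without inhibitor. Measure fibrin onset as well as coverage, since a saturated endpoint can hide inhibition. The effect may fade as tissue factor rises, but specificity doesn't depend on that. To test for priming, compare inhibitor in the collection tube with inhibitor added just before perfusion. A much larger effect at collection points to handling.

For your specificity control, use FXII-deficient plasma reconstituted with washed platelets and red cells, where your inhibitor should have no further effect. A normal PT and unchanged thrombin generation at high tissue factor would also support specificity.

For the manuscript, present collagen/tissue factor as a test surface, with absolute coverage values and the titration. You can reasonably claim selectivity without claiming that every surface containing tissue factor is FXII independent.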